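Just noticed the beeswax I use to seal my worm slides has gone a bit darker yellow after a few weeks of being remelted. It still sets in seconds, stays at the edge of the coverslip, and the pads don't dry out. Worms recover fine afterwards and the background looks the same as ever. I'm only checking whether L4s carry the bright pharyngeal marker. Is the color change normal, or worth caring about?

Yes, it's normal, and you can keep using it. Beeswax darkens with repeated heating as it slowly oxidizes and traces of pollen and propolis brown. Yours sets quickly, seals well and leaves the worms and background unaffected, which is everything you need for scoring a bright pharyngeal marker.

To slow the darkening, keep it only just melted, around 65 to 70°C, and turn the heat off between sessions. Replace it if it ever smells burnt, turns gritty or stops sealing.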